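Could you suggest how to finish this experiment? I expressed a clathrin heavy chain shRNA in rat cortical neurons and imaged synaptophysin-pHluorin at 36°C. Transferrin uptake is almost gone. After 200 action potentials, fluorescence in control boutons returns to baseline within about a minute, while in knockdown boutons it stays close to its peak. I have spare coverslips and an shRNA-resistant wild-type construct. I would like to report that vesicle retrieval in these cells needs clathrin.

Vesicle retrieval can keep running after clathrin has fallen far enough to cripple transferrin uptake. That causes trouble when retrieval looks normal and someone declares it independent, since the knockdown may just be too shallow. Your boutons stay near peak fluorescence, so you already have a block. Read it in the usual way, as evidence of dependence, without building a deeper depletion series.

Finish with the standard checks.

1. Normalize traces as (F − baseline)/(peak − baseline). Report the initial decay slope in percent per second, because flat traces give unreliable time constants.
2. Express your resistant construct, which should restore retrieval.
3. Stain for clathrin to document the knockdown, and confirm that other endocytic proteins are unchanged.
4. Apply acidic buffer after the train. Quenching shows that the lingering reporter is still exposed to the bath.

If these hold, report that retrieval requires clathrin under your conditions, without specifying which step fails. Results from other labs are mixed, so confirm the block in independent cultures.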